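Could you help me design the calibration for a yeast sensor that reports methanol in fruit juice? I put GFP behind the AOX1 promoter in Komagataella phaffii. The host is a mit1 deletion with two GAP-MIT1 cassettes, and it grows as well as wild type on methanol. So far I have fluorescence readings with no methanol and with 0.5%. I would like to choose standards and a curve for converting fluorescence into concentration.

Restore native control of MIT1 before calibrating. GAP does not reproduce its induction by methanol: one copy undersupplies the activator, and two can repair growth while leaving the concentration response abnormal. Your sensor depends on that response.

Compare your strain with a native-promoter complement after two to three hours in 0, 0.01, 0.1, and 1% methanol, measuring MIT1, AOX1, and DAS transcripts. Check formaldehyde clearance alongside growth. Then calibrate fluorescence in the native-promoter host. Its target transcripts should peak near 0.1%, so dilute samples into a range where you have confirmed that the signal rises steadily.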